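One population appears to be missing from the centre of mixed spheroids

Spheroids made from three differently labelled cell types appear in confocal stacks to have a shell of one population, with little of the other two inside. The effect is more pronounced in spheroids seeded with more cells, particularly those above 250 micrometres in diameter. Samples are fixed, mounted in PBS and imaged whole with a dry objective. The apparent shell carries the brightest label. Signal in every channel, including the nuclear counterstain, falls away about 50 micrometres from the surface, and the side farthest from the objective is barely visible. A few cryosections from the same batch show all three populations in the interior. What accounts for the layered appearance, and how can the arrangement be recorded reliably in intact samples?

The shell is almost certainly an optical artefact. The nuclear signal fades too, and cryosections show all three populations inside. Scattering and refractive index mismatch reduce signal with depth, leaving the brightest label dominant, especially in larger spheroids.

Clear the samples overnight in fructose-glycerol, which preserves fluorescent proteins, and mount with spacers. Use a glycerol or silicone immersion objective with sufficient working distance, adjust the correction collar and increase laser power with depth. Avoid solvents and detergents if the labels are lipophilic dyes.

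Set each channel using single-label controls, then check that nuclei are resolved throughout and that the distribution matches equatorial cryosections. If the centre stays dim, try stronger clearing such as CUBIC (labels permitting) or multiview light-sheet imaging. For live samples, use two-photon microscopy.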